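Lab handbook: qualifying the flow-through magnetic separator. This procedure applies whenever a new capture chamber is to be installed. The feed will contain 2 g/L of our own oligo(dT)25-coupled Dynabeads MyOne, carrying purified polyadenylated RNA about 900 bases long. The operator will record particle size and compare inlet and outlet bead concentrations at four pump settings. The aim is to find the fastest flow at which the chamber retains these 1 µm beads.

Run both sizing and capture tests in lysis/binding buffer, with freshly probe-sonicated beads.

1. Dissolve 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, and adjust to pH 7.5. Loaded beads stay single when stirred in this mixture, despite its salt content.
2. Never substitute deionized water. Even with hard stirring, it gives clumps several micrometres across within minutes. Magnets catch these more easily, so a poor chamber could pass.
3. Sonicate 0.4 L for 1 minute at 52.3 kW/m³ before each test and after storage. Refrigerated or frozen beads clump even in buffer, and a stirrer does not reliably separate them.
4. When intact RNA is required, do the sonication before loading, because it could damage bound RNA. Binding capacity survives the treatment.
5. Dilute sizing samples in the same buffer and compare them with the nominal 1 µm. Clumping returns in water even after sonication.
6. Keep the feed stirred and the runs short, so that the beads remain dispersed. Set the chamber's flow limit from these runs.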